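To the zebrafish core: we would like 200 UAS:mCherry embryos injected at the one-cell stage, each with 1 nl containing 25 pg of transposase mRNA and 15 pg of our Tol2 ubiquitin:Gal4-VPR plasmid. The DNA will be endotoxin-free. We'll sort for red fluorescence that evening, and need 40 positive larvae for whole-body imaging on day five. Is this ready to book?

Your plan selects animals within hours, but asks them to live for days with an engineered activator throughout the body. Early brightness shows that such a protein works, and says little about whether its host can bear it.

Here the evening sort should look encouraging, yet you should expect essentially no survivors by imaging day. Most embryos tolerate the same dose of QF-VPR, which activates its reporter about as well. Since both carry VPR, Gal4's DNA-binding domain is implicated, although nobody knows how it does harm.

A larger booking won't help, because the odd survivor probably expresses little driver. Please resubmit with ubiquitin:QF-VPR and a QUAS reporter. We suggest first trying 1, 3, 7.5 and 15 pg, all with transposase, and counting normal, deformed and dead larvae through day five. Then divide your 40 by the fraction of injected embryos that end up healthy and red, add a margin, and book that number.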